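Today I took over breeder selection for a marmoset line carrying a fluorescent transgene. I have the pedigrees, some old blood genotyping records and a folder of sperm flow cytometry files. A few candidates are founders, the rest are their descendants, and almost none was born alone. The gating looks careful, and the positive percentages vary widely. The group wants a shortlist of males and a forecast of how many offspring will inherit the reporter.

These percentages arise when fluorescent protein shifts the whole sperm population in brightness and part of the peak crosses a gate. They don't count sperm containing the gene. A carrier's spermatids share protein through cytoplasmic bridges, and even a non-carrier with a transgenic littermate can read about one-third positive despite good gating. Littermates exchange blood stem cells in the womb, so perhaps sibling immune cells supply the protein, though that is unproven. The exchange also means I can't trust the blood records or untreated skin.

I therefore need to establish carriage before making any shortlist.

1. I'll mark everyone with a transgenic or untested littermate as unconfirmed.
2. I'll grow their skin fibroblasts, freeze and thaw them, and reculture for at least five days to deplete blood-derived cells. Then I'll run PCR for the transgene and a host gene.
3. I'll include females that had male littermates. If SRY persists in their treated cultures, depletion is incomplete.
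4. I'll test each candidate's sperm DNA by PCR beside known positive and negative samples. Males positive in sperm and fibroblasts make the shortlist. From double negatives I expect no transmission, regardless of brightness. Weak or mismatched results need a repeat on purified sperm, since semen can contain immune cells.
5. Only then will I forecast. With n inherited, unlinked, hemizygous insertions, 1 − 0.5^n of offspring should receive at least one, giving half for one insertion and three quarters for two. Mosaic founders need test matings.
6. I'll check the forecast against offspring genotypes from equally depleted cultures.
7. I'll examine expression separately in the tissue we study, because true carriers can have dark fibroblasts, depending on the construct.

Evidence for the sperm false positive is too thin to supply a frequency or cutoff, and germline chimerism hasn't been excluded. Comparing fluorescence, PCR and offspring records will show how well this holds in our colony.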